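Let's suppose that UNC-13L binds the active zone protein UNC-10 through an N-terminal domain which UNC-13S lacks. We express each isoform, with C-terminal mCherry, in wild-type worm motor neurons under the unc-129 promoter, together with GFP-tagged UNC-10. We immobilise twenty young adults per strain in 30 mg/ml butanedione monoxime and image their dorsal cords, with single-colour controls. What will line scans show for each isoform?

A line scan reports how much fluorophore lies at each position along the cord. The unc-129 promoter labels a subset of cholinergic motor neurons whose dorsal synapses appear as separate UNC-10 puncta. A protein tethered there should give matching peaks, whereas an untethered one should fill the axon, with broad, modest rises where boutons add volume. Bleed-through could mimic matching peaks, but the single-colour controls measure it.

The tag could conceivably impair UNC-13L. To change this result, however, it would have to disrupt targeting, and it sits at the opposite end of a large protein from the proposed binding domain. Even a fusion with reduced release activity should localise normally. Rescue of an unc-13 mutant would be needed for a claim about function, but is not needed to predict these scans.

Overexpression and competition from endogenous UNC-13L could leave some tagged protein unbound. That would raise the signal between puncta, but hiding the peaks would require a large excess. If there were no isoform-specific targeting, both red profiles would instead look alike.

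The expected result is therefore sharp UNC-13L::mCherry peaks coinciding with GFP-tagged UNC-10, giving strongly correlated traces. UNC-13S::mCherry should be more diffuse, with lower peak-to-trough contrast and weaker correlation. It will still be present at synapses and may show gentle swellings there, without comparable concentration at active zones.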